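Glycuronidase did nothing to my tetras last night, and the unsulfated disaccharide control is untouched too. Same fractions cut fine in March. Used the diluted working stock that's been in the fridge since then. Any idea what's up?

Your working stock has most likely died. Glycuronidase keeps poorly when dilute in the fridge, and the untouched control points to the enzyme or reaction conditions rather than your tetras.

Make a fresh dilution from frozen concentrate or a new vial. Test old and new enzyme side by side on a few nanomoles of control disaccharide in fresh buffer, using your March conditions and a no-enzyme blank. Absorbance at 232 nm, or the disaccharide peak, should fall clearly within an hour.

If only the new enzyme works, discard the old stock. If both work, last night's buffer or setup was at fault, most likely the pH or a missed addition. If neither works, check the buffer against the supplier's sheet and try the concentrate at a higher dose. Failure there means it's time to order more.

Last night's tetras should still be intact, so once you have active enzyme, add it to the same tubes, including the control. Desalt first if the buffer was wrong. Should the control then cut while the tetras don't, spike some control into one fraction to check for inhibition.

For next time, keep the concentrate in single-use aliquots at −80 °C and dilute on the day. About 0.1 mg/mL BSA helps protect dilute enzyme if your downstream analysis tolerates it.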